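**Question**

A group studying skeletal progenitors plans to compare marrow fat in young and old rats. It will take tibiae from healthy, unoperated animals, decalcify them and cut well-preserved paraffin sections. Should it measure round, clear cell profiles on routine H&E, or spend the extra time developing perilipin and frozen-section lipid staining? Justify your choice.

**Model answer**

Recognising cells from their empty outlines overestimates them wherever something else leaves matching spaces. This happens in Matrigel bone grafts, where vacuoles that probably contain residual gel resemble fat, and where inflammatory infiltrate can resemble marrow.

Those mimics depend on implanted material and the response to it. These tibiae have received no implant. In healthy native marrow, smooth, round, thin-rimmed spaces are the established appearance of adipocytes after processing, and sinusoids are recognisable by their lining and blood cells.

Routine H&E is therefore sufficient. The group should sample the same tibial region in every rat, express adipocyte area as a fraction of marrow area, and compare ages using one value per animal.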